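Variant filtering is supposed to find the mutation that makes a cell line heat-sensitive. Keeping only subtly altered essential proteins seems efficient, but it discards cases in which a protein is wholly absent and is needed only at high temperature.

Searches for DNA ferried by mobile elements stumble similarly. They commonly insist on a sizeable fragment with one genomic match, although real fragments may be minute or match several copies. Both searches recognize only the expected kind of answer.

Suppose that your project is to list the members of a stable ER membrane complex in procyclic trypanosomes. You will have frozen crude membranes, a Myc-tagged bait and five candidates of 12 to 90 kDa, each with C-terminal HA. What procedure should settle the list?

Choosing an acceptance rule creates the same opportunity to overlook unexpected positives. Insisting on reciprocal precipitation would treat one-way subunits like those absent proteins and minute fragments, and understate the complex. Such subunits can be genuine, though reports from other groups are mixed. Check yours as follows.

1. Solubilize mildly, run native PAGE and blot for both tags. Give co-migration the most weight.
2. Include cells lacking each tag. Anti-HA alone can give a complex-like band at about 720 kDa.
3. Precipitate both ways with negative controls. Load about 1% of input, 3–10% of eluate for the captured protein and the remainder for its partner.
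4. Accept reproducible co-migration with specific recovery in either direction.
5. If a native band is missing, titrate detergent down, since it can strip single subunits. Do this before retagging, excluding the candidate or calling it merely associated.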